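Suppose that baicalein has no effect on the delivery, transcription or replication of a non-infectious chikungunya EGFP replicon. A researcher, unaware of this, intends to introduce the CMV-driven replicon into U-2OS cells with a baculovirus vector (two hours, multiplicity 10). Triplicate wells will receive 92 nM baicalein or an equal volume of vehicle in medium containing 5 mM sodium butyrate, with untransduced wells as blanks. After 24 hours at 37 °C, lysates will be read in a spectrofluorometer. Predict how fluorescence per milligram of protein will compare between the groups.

Fluorescence per milligram of protein should be the same in the baicalein and vehicle groups within replicate scatter, giving a ratio of about one, with both well above the untransduced blanks.

The signal depends on baculovirus delivery, transcription from the CMV promoter, and amplification of the replicon with expression of EGFP. Both groups receive the same vector dose and the same butyrate boost to expression, and baicalein leaves delivery, transcription and replication unchanged. Dividing by protein corrects for small differences in cell number.

Baicalein is a flavone that absorbs light, so it is reasonable to ask whether it could distort the reading. It absorbs mainly in the ultraviolet, however, well away from EGFP excitation near 488 nm and emission near 510 nm. Even at its absorption maximum, 92 nM would give an absorbance of only a few thousandths over 1 cm, as a rough estimate. This concentration is also far below the micromolar levels at which toxicity would be expected. The researcher should correctly find no effect at this dose.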